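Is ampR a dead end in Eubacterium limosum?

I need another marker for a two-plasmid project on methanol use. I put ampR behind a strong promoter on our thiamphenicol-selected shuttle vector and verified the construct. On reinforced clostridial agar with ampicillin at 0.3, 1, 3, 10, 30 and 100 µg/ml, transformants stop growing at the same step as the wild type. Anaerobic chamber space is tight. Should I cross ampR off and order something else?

Best answer: Try carbenicillin first. Your plates speak only for ampicillin on agar. In this species, ampR can fail there yet protect cells on carbenicillin plates and in low-dose ampicillin broth. Carbenicillin is more stable, though that isn't a proven explanation.

Spend your chamber space on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, plus a drug-free plate, with transformant and wild type on opposite halves. Don't reuse your threefold series. Expect a window of only about 15–25 µg/ml, which falls between your 10 and 30. The customary 50–100 would stop both strains.

Your window runs from the lowest dose that completely stops the wild type to the highest that supports the transformant. If both quit together, subdivide the interval below that step. Titrate each drug in broth too, starting at 0.5 µg/ml.

Dense spots exaggerate resistance, so finish by plating fresh transformants beside a no-DNA control, probably at 20–25 µg/ml carbenicillin, and PCR-check colonies. These doses rest on mostly qualitative evidence from one strain, so trust your own titration.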